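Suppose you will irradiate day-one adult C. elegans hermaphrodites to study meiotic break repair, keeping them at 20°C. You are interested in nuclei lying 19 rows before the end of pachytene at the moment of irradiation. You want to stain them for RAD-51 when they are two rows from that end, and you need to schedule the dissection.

**What would most people try first?** They would wait 17 hours, at one row per hour.

**Why is that too early?** Nuclei slow from about 1.2 rows per hour leaving the transition zone to 0.8 from mid-pachytene and 0.57 in late pachytene.

**How should you schedule it?** Rates after irradiation aren't established, so photoconvert rows 19–21 before pachytene's end in at least five irradiated Dendra2::H2B gonads. If bands advance about eight rows in 10 hours, use the mid-to-late average of 0.68 and dissect at 17 ÷ 0.68 = 25 hours.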